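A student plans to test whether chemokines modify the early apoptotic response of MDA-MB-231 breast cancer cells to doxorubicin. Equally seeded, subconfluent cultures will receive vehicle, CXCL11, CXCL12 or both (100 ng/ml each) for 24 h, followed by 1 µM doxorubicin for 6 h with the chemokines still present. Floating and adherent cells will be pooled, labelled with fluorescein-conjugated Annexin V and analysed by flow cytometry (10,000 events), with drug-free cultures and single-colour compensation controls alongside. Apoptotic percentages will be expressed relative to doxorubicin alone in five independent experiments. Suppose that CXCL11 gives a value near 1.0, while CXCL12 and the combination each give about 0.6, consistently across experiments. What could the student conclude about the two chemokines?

Let's follow a cell from dish to dot plot. First it spends 24 hours with chemokine and might divide. To turn 1.0 into 0.6 by dilution, we would need about 1.7 times as many cells with no additional deaths. That is a large growth advantage in 30 hours, and the extra cells would also encounter doxorubicin, so dilution is an unlikely explanation.

Next it takes up doxorubicin, which fluoresces. Its emission lies mostly redward of fluorescein, so spillover should be manageable provided the single-colour controls include drug-treated, unstained cells.

If our cell detaches, pooling recovers it, and six hours leaves little time for wholesale disintegration. If it stays attached, harvesting may damage it and allow Annexin V binding. Since drug-induced apoptosis will probably be modest this early, that background matters to the size of the effect. However, harvesting is shared across groups, and the drug-free cultures show how much positivity precedes the drug. We should report those raw percentages beside the ratios.

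We can therefore conclude that CXCL12 lowers the Annexin V-positive fraction after six hours of doxorubicin by about 40%, consistent with reduced early apoptosis. CXCL11 at this dose has no detectable effect alone and neither blocks nor enhances the CXCL12 effect. The drug-free comparisons will show whether CXCL12 also lowers basal death. The result does not identify the receptor or distinguish delayed death from lasting survival.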